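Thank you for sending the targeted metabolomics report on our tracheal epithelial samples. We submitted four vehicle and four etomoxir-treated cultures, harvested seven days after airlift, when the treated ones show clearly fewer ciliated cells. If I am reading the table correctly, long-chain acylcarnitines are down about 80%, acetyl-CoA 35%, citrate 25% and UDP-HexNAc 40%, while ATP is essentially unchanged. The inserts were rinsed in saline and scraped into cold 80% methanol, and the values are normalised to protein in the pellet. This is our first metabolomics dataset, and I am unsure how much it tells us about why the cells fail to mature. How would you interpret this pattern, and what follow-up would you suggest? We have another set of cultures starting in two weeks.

The pattern suggests that etomoxir blocked CPT1 and reduced acetyl-CoA supply without causing energy failure. That could limit histone acetylation or, through UDP-GlcNAc, glycosylation. However, these differences could also result from having fewer ciliated cells.

For the next cultures, I would prioritise the following:

- Harvest at days 2 to 3, before ciliation, to see whether the metabolic changes come first.
- Try separate rescues from airlift with acetate (0.5 to 1 mM), octanoate (0.1 mM, bypassing CPT1) and GlcNAc (5 mM), including each without etomoxir. Acetate alone can block differentiation at 5 mM, masking rescue, so lower your dose if that control stalls.
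- Score FOXJ1 and cilia, and blot for H3K27ac and O-GlcNAc. GlcNAc rescue would favour glycosylation, whereas acetate could restore either route.
- Test whether restricting cytosolic acetyl-CoA with the ACLY inhibitor BMS-303141 mimics etomoxir. Responses vary between culture systems, so confirm that H3K27ac falls and try knockdown before accepting a negative.

Keep etomoxir around 3 to 10 µM if possible, since high doses deplete free CoA and could themselves lower acetyl-CoA.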